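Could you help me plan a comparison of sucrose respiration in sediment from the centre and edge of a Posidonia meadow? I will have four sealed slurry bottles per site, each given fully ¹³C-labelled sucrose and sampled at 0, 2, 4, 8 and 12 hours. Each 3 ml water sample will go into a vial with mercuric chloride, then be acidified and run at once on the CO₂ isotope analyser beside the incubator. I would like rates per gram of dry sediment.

Your usual poisoning procedure is enough. Extra precautions matter when vials are stored with labelled organic carbon inside, because poisoned water from these slurries sometimes shows signs of continued metabolism. You will acidify and measure each sample as it is drawn, so any active cells will have almost no time to add ¹³CO₂. You have no need for frozen companion samples to check preservation.

1. Record the water volume and sediment mass in each bottle. Dry a separate portion of each sediment to convert wet mass to dry mass.

2. Calibrate the analyser for carbon amount and isotope composition. Prepare bicarbonate standards with the same liquid volume, headspace and acid as the samples.

3. Measure water from each bottle before adding label to establish its natural ¹³C atom fraction.

4. Stagger the sucrose additions by at least one analyser run, so that the instrument is free for every sample. Mix each bottle and take its zero sample.

5. At each time point, transfer 3 ml to a nitrogen-filled, gas-tight vial containing 50 µl of saturated mercuric chloride, and mix. Acidify with phosphoric acid to about pH 2, shake to equilibrate the headspace, and measure. Collect the spent liquid as mercury waste.

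6. Subtract the natural ¹³C atom fraction from the measured one, and multiply by the dissolved inorganic carbon concentration. This gives the concentration of respired label.

7. Convert that concentration to an amount per bottle, allowing for earlier withdrawals and any CO₂ in the bottle's headspace.

8. Fit the amount against time over the linear part of the curve, and divide the slope by dry sediment mass. Divide by twelve as well if you want sucrose equivalents.

Treat each bottle as one replicate, and compare the four centre rates with the four edge rates, using the readings as measured.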